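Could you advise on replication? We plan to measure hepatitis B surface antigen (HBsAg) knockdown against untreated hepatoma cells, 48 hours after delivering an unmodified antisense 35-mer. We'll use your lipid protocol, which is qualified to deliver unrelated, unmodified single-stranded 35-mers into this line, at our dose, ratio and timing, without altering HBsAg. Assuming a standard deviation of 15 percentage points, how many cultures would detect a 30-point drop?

The count depends on whether untreated cells are a fair baseline. If delivered material has an effect of its own, part of the apparent difference is generic, and the specific gap is smaller than planned. That happens with branched polyethylenimine, whose complexes with short DNA can lower HBsAg by 50–60% without targeting or toxicity. There, you would size the experiment against a length-matched non-targeting complex.

The problem requires a complex that shifts the readout, and your protocol is already qualified as neutral with equivalent cargo under your conditions. The full 30 points therefore count. For a difference of two standard deviations, six independent cultures per group give over 80% power in a two-sided t test at 0.05. Run six treated and six untreated.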